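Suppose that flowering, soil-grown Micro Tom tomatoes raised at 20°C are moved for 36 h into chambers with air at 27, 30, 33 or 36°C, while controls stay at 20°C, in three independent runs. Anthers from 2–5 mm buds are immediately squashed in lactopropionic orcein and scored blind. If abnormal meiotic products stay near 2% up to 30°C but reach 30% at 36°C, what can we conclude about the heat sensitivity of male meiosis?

A meiocyte inside a small tomato bud should approach chamber temperature within minutes to tens of minutes, although the pot will take hours. Both lags are short against 36 h. Transpiration or lamp heating could hold the bud a degree or two away from the air temperature, which would shift the apparent threshold but could hardly create a fifteenfold rise in defects.

The more important question is whether the cells scored actually divided in the heat. Meiosis takes roughly a day or two, mostly in prophase, and generally runs faster when warm. The two divisions take only hours, and tetrads persist for a limited time before releasing their microspores. Most tetrads present at 36 h should therefore have built their spindles, segregated their chromosomes and undergone cytokinesis during treatment. Any formed beforehand would dilute the effect, and they would have to dominate the sample to hide substantial damage at 30°C, which is unlikely. Some cells may, however, have completed early pairing before transfer.

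At harvest, the cell cools briefly and is then killed by the acidic stain. A dyad, polyad or micronucleus is a lasting record of an earlier error, so those few minutes can neither repair nor produce it. Squashing can break tetrads, but the controls receive the same handling and show only 2% abnormalities.

The results therefore support the conclusion that male meiosis in Micro Tom yields morphologically normal products after 36 h at air temperatures up to 30°C, but is substantially disrupted at 36°C, with about 30% abnormal products against a 2% background. The onset lies above 30°C and at or below 36°C, and the 33°C group will narrow that interval. This applies to visible meiotic defects after this exposure, and does not establish that recombination, pollen viability or fruit set is unaffected at 30°C.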